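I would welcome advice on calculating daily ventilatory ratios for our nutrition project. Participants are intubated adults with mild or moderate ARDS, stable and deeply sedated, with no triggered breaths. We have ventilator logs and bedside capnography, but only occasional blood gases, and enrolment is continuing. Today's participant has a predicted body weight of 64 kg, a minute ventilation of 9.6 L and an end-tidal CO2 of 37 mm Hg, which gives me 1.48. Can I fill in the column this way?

Change the CO2 input first. The formula needs arterial PCO2:

ventilatory ratio = minute ventilation in mL/min × PaCO2 / (predicted weight in kg × 100 × 37.5)

Ordinary end-tidal values run around 11 mm Hg low in ARDS, so your ratio could be nearly a quarter too small. The shortfall varies too much for a constant to repair, but a pause removes it on average because it is not fixed dead-space dilution.

1. Have the clinician confirm stability, passivity and tolerance of a pause. Record the usual minute ventilation for the formula.
2. Set a 4-second expiration (rate 10, inspiratory-to-expiratory ratio 1:2), with oxygen unchanged.
3. Hold end-inspiration for 10 seconds, then read the end of the first exhalation, checking for a plateau without efforts.
4. Restore the settings, without immediate repeats.

That reading averages 1–2 above PaCO2. If it were 50, your ratio would be about 2.0, uncertain by roughly ±0.26.

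Support for this method is limited, so time your occasional gases just before holds to check agreement. Use blood in severe ARDS, hypocapnia, instability or brain injury.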